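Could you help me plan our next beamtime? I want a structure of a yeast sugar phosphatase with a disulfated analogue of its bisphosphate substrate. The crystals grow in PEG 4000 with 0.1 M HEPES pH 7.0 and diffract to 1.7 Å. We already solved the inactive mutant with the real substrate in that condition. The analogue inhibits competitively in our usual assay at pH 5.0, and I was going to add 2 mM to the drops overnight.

Measure inhibition against pH before using any crystals. A sulfated analogue can lose about a hundredfold in potency over 2.5 pH units, possibly because sulfates stay ionized beside carboxylates where phosphates can take up protons. Your substrate complex therefore does not show that the analogue binds at pH 7.0.

1. Measure IC50 at fixed substrate concentration, along with Km, from pH 7.0 down to about 3. Calculate Ki = IC50/(1 + [S]/Km) at each point.
2. Grow crystals as usual, then move them to the most inhibitory pH they tolerate. Use a fresh solution containing precipitant, about 0.6 M buffer and analogue near its solubility limit. Start with 10–25 minutes.
3. Cryoprotect with the same pH, buffer and analogue concentration. If diffraction suffers, shorten the soak or change pH in steps.
4. Look for the whole ligand in an omit map. If it is absent, revisit pH before soaking longer.

The evidence for this approach is narrow, so let your curve decide. If binding is already tight at pH 7.0, stay there.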